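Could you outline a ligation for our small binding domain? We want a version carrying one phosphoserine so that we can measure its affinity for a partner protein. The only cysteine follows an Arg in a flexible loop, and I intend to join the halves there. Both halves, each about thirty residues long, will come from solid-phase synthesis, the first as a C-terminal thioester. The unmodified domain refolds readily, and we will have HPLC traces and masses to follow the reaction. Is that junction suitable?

Yes, use the native Arg junction. A fragment ending in Arg needs extra thought when its thioester comes from an Mxe GyrA intein fusion grown in E. coli. In one protein's flexible linker, such fusions often lose about half their material to cleavage before harvest, although labs differ and anyone using that route should check their construct. Your thioester comes from a synthesizer. With no intein and no host cell, that loss cannot occur, and ordinary native chemical ligation is appropriate.

1. Confirm the purity and mass of both peptides. Check that the thioester is intact and that the second peptide has a free N-terminal cysteine.
2. Prepare your standard degassed ligation buffer, containing guanidine, phosphate, a thiol catalyst and a reducing agent. Bring it to about neutral pH.
3. Dissolve the peptides together at the concentrations your usual protocol specifies. Recheck the pH, since residual acid from purification can lower it and slow the reaction.
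4. Follow the reaction by HPLC and mass spectrometry. The product should have the combined mass of the two peptides minus the departing thiol. Continue until the limiting peptide is consumed or the product stops increasing.
5. Purify the full-length chain by HPLC, and confirm from its mass that it retains the phosphate.
6. Refold it as you would the unmodified domain, and check the fold, for example by circular dichroism.
7. Measure binding alongside unphosphorylated domain prepared in the same way, so that the phosphate is the only intended difference.

Screening other junctions for survival in bacteria would tell you nothing about this preparation, and replacing Arg would add a needless mutation to your affinity comparison. Order the two peptides as designed and ligate at the native cysteine.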